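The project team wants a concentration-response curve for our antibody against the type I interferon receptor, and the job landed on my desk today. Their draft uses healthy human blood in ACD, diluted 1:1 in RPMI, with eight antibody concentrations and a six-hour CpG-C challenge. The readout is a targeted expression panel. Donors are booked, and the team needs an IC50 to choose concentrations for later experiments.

An IC50 needs a signal to inhibit, so the challenge matters more than anything in the curve fitting. CpG-C makes sense in PBMCs. In six-hour ACD blood, however, I should expect this oligonucleotide to induce mostly IL-1/NF-κB genes and little or no interferon. I could get a flat curve from a perfectly good antibody. Findings vary between labs and the evidence is limited, so I'll check before using the booked donors.

1. I'll choose the challenge by chemistry and matrix. The small molecules R837 and R848 should induce interferon in this blood, so I'll propose R848 and allow for its accompanying inflammation. ORN-8L is another oligonucleotide and would probably leave me with the same problem.

2. I'll ask whether TLR9 itself matters to the team. If it does, we must use PBMCs or first demonstrate CpG-C-driven interferon in our blood assay.

3. I'll split a few donations into blood and PBMCs and titrate endotoxin-tested CpG-C in each. Every donor also gets an unstimulated well, R848 to test interferon production, and recombinant IFN-α to test responsiveness.

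4. I'll keep two scores, each being the percentage of genes at least doubled over that donor's unstimulated well. One covers IFIT1, ISG15, MX1, and RSAD2. The other covers IL1B, IL1A, IL6, TNF, CCL3, and NFKBIA. A pooled score could pass a well that had only inflammation.

5. I'll read the controls before blaming the CpG-C. If they work and its interferon response appears only in PBMCs, the matrix is the likely cause. B-cell activation by flow cytometry would support its being active in blood, whereas inflammation alone wouldn't prove TLR9 signaling.

6. Once a challenge gives reproducible interferon-gene induction, I'll titrate the antibody alongside an isotype control and fit the curve to those genes' expression. I'll report the agonist, anticoagulant, and incubation time with the IC50.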